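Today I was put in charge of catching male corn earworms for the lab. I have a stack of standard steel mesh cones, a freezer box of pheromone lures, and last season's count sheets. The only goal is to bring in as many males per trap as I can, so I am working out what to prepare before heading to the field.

Ordinarily I would bait the cones and set them out bare, but gray steel shows up poorly against leaves, and males seem to follow brightness as well as scent at night. I will tie white cheesecloth around each cone and collector without blocking the way in.

I might gain only a few tens of percent, or I might multiply the catch. To find out, I will keep several bare partners, match lures, rotate nightly and compare shares of each night's catch. Wrapping might also beat commercial white nylon, but that evidence is thin, so I would include nylon traps before believing it.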